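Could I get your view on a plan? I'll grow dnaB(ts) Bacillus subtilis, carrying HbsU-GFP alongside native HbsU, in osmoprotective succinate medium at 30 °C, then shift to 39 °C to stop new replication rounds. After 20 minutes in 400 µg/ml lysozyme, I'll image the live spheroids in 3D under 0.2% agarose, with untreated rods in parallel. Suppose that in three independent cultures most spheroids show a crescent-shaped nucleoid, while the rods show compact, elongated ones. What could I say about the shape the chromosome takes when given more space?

Rounding cells to reveal chromosome shape is an approach familiar from E. coli, and it relies on an intact membrane, controlled replication and a faithful label. B. subtilis is well suited to it. Lysozyme reaches its wall directly, succinate supports the protoplasts, and its DnaB acts in helicase loading, so existing rounds can finish given enough time at 39 °C.

HbsU-GFP could alter folding or mark DNA unevenly. However, HbsU binds with little sequence preference, and the native protein remains present. To invent a crescent, the fusion would have to bend the whole chromosome or leave a large part of it dark. Modest brightness differences are much more plausible, and the normal nucleoids in labelled rods argue against gross disruption.

The remaining boundary matters more for interpretation. An elongated nucleoid could curve because it meets the spheroid membrane. This limits claims about intrinsic curvature, but would not explain why the DNA stays elongated instead of filling the sphere.

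The result would support the conclusion that, under initiation arrest and relaxed rod-shaped confinement, the B. subtilis chromosome usually adopts a crescent and remains a coherent, elongated body. It would not establish what maintains that shape, or that a completely unconfined chromosome would curve equally.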